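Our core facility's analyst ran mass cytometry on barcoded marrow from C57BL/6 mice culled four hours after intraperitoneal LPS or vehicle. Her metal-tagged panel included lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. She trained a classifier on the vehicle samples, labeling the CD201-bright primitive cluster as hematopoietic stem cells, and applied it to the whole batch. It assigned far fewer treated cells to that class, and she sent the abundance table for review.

Transferring labels from controls is standard practice, but it assumes that the identifying markers stay put. Four hours of LPS exposure dims CD201 considerably, so this classifier can assign surviving stem cells elsewhere.

She should omit CD201 from identification and recalculate abundance from viable Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets, whose numbers should change little by then. Their CD201 signal and positive fraction go in separate columns. Because that expectation rests on sparse evidence, she should inspect Sca-1 and c-Kit distributions for treatment shifts before releasing the table.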